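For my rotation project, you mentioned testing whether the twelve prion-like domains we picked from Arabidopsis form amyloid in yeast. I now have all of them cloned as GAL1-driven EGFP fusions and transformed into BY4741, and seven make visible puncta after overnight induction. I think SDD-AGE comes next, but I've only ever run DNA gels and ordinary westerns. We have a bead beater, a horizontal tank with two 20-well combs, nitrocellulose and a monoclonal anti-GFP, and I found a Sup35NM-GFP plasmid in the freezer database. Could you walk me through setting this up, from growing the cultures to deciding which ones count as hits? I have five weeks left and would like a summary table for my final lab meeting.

Yes, SDD-AGE is next. Test all twelve, with Sup35NM-GFP and EGFP alone as controls. First check the Sup35NM plasmid's promoter and marker, and that your BY4741 is [PIN+], since Sup35NM needs that to aggregate efficiently.

Grow overnight in selective medium with 2% raffinose, dilute to OD600 0.2 in 10 mL with 2% galactose, and harvest at 24 and 48 hours, scoring puncta each time. Bead-beat cold in 300 µL of 50 mM Tris pH 7.5, 150 mM NaCl and protease inhibitors. Clear at 500 g for two minutes, because hard spins remove aggregates. Prepare two aliquots of each lysate, each with about 50 µg of protein in sample buffer (final concentrations 0.5× TAE, 2% SDS, 5% glycerol, plus bromophenol blue). Incubate for ten minutes, one at room temperature and the other in boiling water, and load them side by side.

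Cast 1.5% agarose in TAE, adding SDS to 0.1% after melting. Use both combs only if each tier gets about 6 cm. Run in TAE with 0.1% SDS at 3 V/cm for three to four hours, keeping it cool.

Transfer downward overnight, including the wells. From the bottom, stack dry paper towels, dry blotting paper, wet blotting paper, wet nitrocellulose, gel, more wet paper and a wick to a TBS reservoir. Roll out the bubbles. Probe with anti-GFP as for a western.

Call a hit when a high-molecular-weight smear appears in either lane in at least two of three independent transformants. Familiar yeast prions collapse to monomer on boiling, but an unfamiliar amyloid may partly survive, or enter the gel only after boiling, probably because heat breaks up very large assemblies. How common this is remains unknown, so check that Sup35NM collapsed and EGFP stayed monomeric before trusting a boiled smear. Describe hits as amyloid-like, with thioflavin T staining as supporting evidence, especially for heat-resistant ones. Check negatives by ordinary western, and score poor expressers as inconclusive. If unheated Sup35NM gives only monomer, suspect [PIN+] status or the spin.

Spend week one on controls, weeks two and three screening, and week four on repeats, leaving one spare. Give your table one row per domain, with columns for expression, percentage of cells with puncta, unheated and boiled smears at each time, positive replicates and verdict.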